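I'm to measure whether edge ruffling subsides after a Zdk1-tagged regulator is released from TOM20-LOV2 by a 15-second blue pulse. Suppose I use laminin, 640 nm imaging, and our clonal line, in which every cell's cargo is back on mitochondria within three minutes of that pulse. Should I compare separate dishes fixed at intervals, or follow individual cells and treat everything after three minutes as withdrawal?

Repeated imaging could reactivate LOV2 if it used blue light, but 640 nm won't.

Am I letting an early step vouch for a later one, like counting malaria cysts in a mosquito's gut when infectiousness needs parasites in its glands? I would be if the three minutes came from LOV2 kinetics alone. This anchor can release Zdk1-GEF-H1 and then recapture it badly, probably by aggregating, and even the moxBFP version with coiled-coil linkers recovers in only about half of cells after long illumination. Leftover cargo then imitates memory.

But my three minutes describes the return of the cargo itself, in this line and at this exposure. No later step is being assumed. I'll keep the anchor and follow individual cells, each providing its own baseline, with the usual sample size and withdrawal counted from three minutes.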